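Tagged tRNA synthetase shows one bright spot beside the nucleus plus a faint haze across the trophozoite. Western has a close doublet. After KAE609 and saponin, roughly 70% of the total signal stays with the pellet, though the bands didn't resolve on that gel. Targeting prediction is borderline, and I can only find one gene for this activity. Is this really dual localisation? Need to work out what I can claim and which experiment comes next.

Dual localisation is the best bet, but it isn't shown yet. Assuming this is falciparum, the single-copy alanyl, glycyl, threonyl and cysteinyl synthetases serve both cytosol and apicoplast. For now I can claim "a perinuclear focus and diffuse signal, consistent with dual localisation".

The 70% isn't an organellar fraction. KAE609 lets saponin permeabilise the parasite plasma membrane, but at 100 nM a cytosolic protein can partly remain even when aldolase has gone. The doublet could be two isoforms, or just precursor and mature apicoplast protein, and the haze could be background.

Next I'll repeat the fractionation after 2 hours with 0, 100 nM and 1 µM KAE609. I'll use synchronised trophozoites (about 30 to 34 hours) in normal-sodium medium, since rings may not leak, and a saponin lot checked for drug-dependent aldolase release.

I'll resolve the doublet on a long 6 to 8% gel, loading equal cell equivalents of total, supernatant and pellet, and probe for aldolase and apicoplast Cpn60. One band leaving with aldolase while the other stays with Cpn60 at 1 µM would strongly support two pools. If both stay, precursor and mature forms are likelier, but 1 µM may not suffice for every protein, so I'll add doses if retention is still falling. If aldolase remains, I'll check stage and saponin first.

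Alongside, I'll co-stain with ACP and MitoTracker to identify the spot, imaging the untagged parent at identical exposure to test the haze. I should also confirm that the tag is C-terminal and endogenous, since overexpression can mistarget.

If it stays ambiguous, I'll remove the apicoplast with doxycycline plus 200 µM IPP. An apicoplast spot should fragment and its processed band disappear, leaving a cytosolic isoform unchanged.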